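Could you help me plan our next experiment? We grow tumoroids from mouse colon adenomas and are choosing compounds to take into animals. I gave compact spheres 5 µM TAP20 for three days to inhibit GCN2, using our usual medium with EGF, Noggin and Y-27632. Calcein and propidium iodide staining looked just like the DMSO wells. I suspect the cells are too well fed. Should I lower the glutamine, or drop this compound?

First repeat the assay with and without Y-27632. That survival supplement can abolish the core death caused by GCN2 inhibition, and lowering glutamine would leave it in place. Compact spheres generate their own nutrient shortage, so keep your rich medium.

Form spheres for three days, wash, and set up DMSO and TAP20 in each medium. Make sure withdrawal alone leaves them healthy and similarly sized and packed. Check Trp53, since killing seems to need working p53, and include responsive wild-type spheroids.

At 72 hours, measure propidium iodide in core and rim as integrated density − (area × mean background), comparing each treatment with its own DMSO. Drug-induced death confined to the washout wells means masking. Confirm it with cleaved PARP.

If both treatments stay negative, check that TAP20 blocks starvation-induced ATF4. Low glutamine cannot settle this, as labs see protection as well as killing.

The masking evidence is limited and findings across labs are mixed, so test it in your mouse cultures before deciding about the compound.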